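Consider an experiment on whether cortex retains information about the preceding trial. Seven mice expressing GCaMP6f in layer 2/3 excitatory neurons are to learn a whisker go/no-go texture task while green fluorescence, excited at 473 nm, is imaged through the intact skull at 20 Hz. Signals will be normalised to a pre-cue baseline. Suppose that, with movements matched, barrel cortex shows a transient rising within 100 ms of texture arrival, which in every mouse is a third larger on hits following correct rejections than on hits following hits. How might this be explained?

Both sets of trials are hits with matched movements, so what distinguishes them is the trial before.

Haemoglobin absorbs both blue excitation and green emission, which raises the possibility of a vascular difference. However, blood responses take several hundred milliseconds to begin and a second or more to peak, too slow to generate a transient rising within 100 ms. Absorption lingering from the previous trial would scale fluorescence by roughly a few percent, and baseline normalisation largely divides that out. Its slow drift could hardly change so fast a rise by a third. The timing fits GCaMP6f reporting neuronal activity, and agreement across all seven mice makes chance unlikely.

The best explanation is that the preceding trial leaves a neural state that changes how strongly layer 2/3 responds to the next touch, perhaps through expectation, neuromodulation or stimulus-specific adaptation. Wherever that state is held between trials, barrel cortex carries information about the preceding trial, expressed as a larger sensory response after a correct rejection.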